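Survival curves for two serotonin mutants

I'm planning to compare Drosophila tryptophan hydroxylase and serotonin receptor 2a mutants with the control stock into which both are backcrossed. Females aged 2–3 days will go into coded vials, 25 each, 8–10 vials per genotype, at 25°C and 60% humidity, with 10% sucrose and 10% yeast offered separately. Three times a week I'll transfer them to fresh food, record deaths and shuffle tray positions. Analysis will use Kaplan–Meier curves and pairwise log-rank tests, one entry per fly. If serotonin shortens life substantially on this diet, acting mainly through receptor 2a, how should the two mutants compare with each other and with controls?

Your two mutations interrupt the proposed pathway at successive points. The tryptophan hydroxylase mutant loses most neuronal serotonin, while the receptor mutant keeps serotonin but loses one route for responding to it. If that route carries most of the life-shortening signal, strong alleles of either gene should remove much the same effect. Backcrossing makes genetic background an unlikely alternative explanation.

One concern is that flies offered sucrose and yeast separately compose their own diet, and serotonin influences feeding. The mutants could eat different amounts of protein or lay fewer eggs. However, that would be a route by which serotonin affects lifespan on this diet, so it limits what you can say about mechanism without overturning the prediction. Losing serotonin also affects other receptors, which could carry a health cost, but that cost would have to rival the substantial benefit you are supposing to erase it. A modest gap between the mutants is more plausible.

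Flies sharing a vial also share food and microbes, so entering each separately can make log-rank P values too small. With 8–10 vials per genotype, frequent transfers and shuffled positions, vial variation is unlikely to create or conceal a large lifespan shift, although it could make a small difference between the mutants look convincing.

I would expect both mutants to outlive the controls clearly, with right-shifted curves and broadly similar increases in median lifespan. With 200–250 females per genotype, both comparisons against control should be significant, and any difference between mutants should be much smaller. The hydroxylase mutant may live slightly longer if other receptors contribute to shortening life. Similar curves would fit your model, though showing that the genes act in one pathway would take a double mutant with little further extension.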